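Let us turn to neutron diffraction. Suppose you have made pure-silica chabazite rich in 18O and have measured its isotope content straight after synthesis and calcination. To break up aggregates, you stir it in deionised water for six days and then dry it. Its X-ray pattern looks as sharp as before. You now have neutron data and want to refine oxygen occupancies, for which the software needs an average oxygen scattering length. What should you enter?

Remeasure the dried powder's 18O content, for example by mass spectrometry, and calculate the scattering length from that. Hydrophobic silica still exchanges oxygen with liquid water, and a sharp X-ray pattern cannot distinguish isotopes. The new fraction is x = x0 + f(xw − x0), where x0 is the original fraction, xw is the water's and f is the share replaced. For stirred chabazite, f may approach a half, although that guide rests on few preparations. Enter the isotope-weighted average using your measured x, or the refinement may absorb the error into occupancies. Next time, keep the labelled powder dry.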